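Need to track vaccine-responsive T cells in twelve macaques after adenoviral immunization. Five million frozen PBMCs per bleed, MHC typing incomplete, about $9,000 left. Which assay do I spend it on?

I'd spend it on IFN-gamma ELISpot with overlapping peptides spanning the insert. It needs no MHC typing, uses few cells, and should cover all twelve animals at baseline, peak (two to four weeks) and a memory time point.

Use a macaque-validated kit and 15-mers overlapping by 11, at 1 to 2 µg/mL per peptide. Thaw with nuclease, rest overnight, and expect about three million viable cells. Plate 200,000 per well for 18 to 24 hours, with triplicates of two insert pools and a matched DMSO control, plus a PHA well. That takes two million cells, leaving enough for a hexon pool to measure the vector response. A common positivity cutoff is 50 spots per million and three times background.

Get the peptide quote first, since custom synthesis could take half your money. Practice the thaw on a spare vial, and run each animal's bleeds on the same plate. If recovery is poor, drop to duplicates.

Intracellular cytokine staining is the better choice if you need CD4 versus CD8 responses and already have a working macaque panel, though you'll need about a million cells per condition. Tetramers only make sense for animals with a confirmed allele and known epitope. For clonal tracking later, freeze leftover cells in RNA lysis buffer.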